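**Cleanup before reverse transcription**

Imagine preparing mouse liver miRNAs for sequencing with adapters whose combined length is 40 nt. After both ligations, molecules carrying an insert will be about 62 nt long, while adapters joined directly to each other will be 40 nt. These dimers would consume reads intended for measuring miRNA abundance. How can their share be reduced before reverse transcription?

Both species are too small for ordinary SPRI selection. With PEG held at 7.5%, however, an isopropanol concentration between their half-recovery points preferentially binds the longer one. Begin at 41% by supplementing 50 µl of PEG-free sample with 87 µl of beads in 20% PEG and 95 µl of isopropanol. The approach works for small RNA libraries, although this setting is borrowed from DNA. Check each species separately in your own reagents at 38%, 41% and 44%. Lower concentrations sacrifice yield for purity. If dimer carryover is tolerable, proceed without a gel.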